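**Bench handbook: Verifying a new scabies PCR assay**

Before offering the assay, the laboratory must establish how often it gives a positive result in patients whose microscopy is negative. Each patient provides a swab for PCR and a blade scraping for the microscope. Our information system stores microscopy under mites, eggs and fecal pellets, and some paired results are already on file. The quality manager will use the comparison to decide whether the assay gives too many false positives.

1. **Add two fragment categories before comparing the tests.** Scraping cuts mites, and hatching breaks eggs. Perhaps a third of positive slides hold such pieces with no whole mite or egg. Calling those slides negative makes correct PCR results look false and could get a good assay rejected.

2. **Train readers on images of all five categories.** Unfamiliar pieces are easily dismissed as debris.
   - A mite shows mouthparts and most of its body in one field.
   - An egg has a complete shell.
   - A mite fragment is a piece with mouthparts, a lone leg, or a body piece, which may bear just one bristle or a few spines.
   - An eggshell fragment is a V-shaped split shell, a boat-shaped half, a sliver or an irregular scrap.
   - Fecal pellets qualify only in piles, and two experienced readers must agree if nothing else is present.

3. **Scan the whole potassium hydroxide mount at 100× without knowing the PCR result.** Enter each category separately so that its contribution can be traced.

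4. **Photograph slivers and scraps and obtain a second reading before disposal.** Artefacts can mimic both.

5. **Calculate positivity three ways.** Divide positive slides by slides examined using all five categories, then the traditional three, then all five without positives resting solely on slivers or scraps. Rebuild the PCR comparison each time to show how much disagreement depends on the reading rule.

6. **Review the pairs already on file.** Ask how readers handled pieces, and reread retained slides. Results stand if pieces were reliably counted. Otherwise, treat unreviewable positivity as a lower bound and label the negatives "no mites, eggs or pellets recorded, fragments not recorded separately." Apply no multiplier, because the size of the loss is poorly established.

7. **Review the remaining PCR-only positives clinically.** A scraping can miss the infestation, so even five empty categories cannot prove that the PCR was wrong.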